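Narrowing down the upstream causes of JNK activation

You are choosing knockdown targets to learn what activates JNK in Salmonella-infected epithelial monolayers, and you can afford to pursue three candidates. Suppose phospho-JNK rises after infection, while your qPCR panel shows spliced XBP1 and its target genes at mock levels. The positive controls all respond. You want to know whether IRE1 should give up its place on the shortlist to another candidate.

Dropping IRE1 now could discard the very protein you are looking for. During these infections it can be phosphorylated and drive JNK while the XBP1 readouts remain at baseline. Findings vary among laboratories, so check your monolayers directly. Blot for phosphorylated and total IRE1 in a time course beginning at 1 hour, with matched mocks, and judge the ratio independently of the qPCR. If it also stays flat with working controls, move IRE1 down the list. If it rises, knock IRE1 down to verify the band and test whether phospho-JNK depends on it.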